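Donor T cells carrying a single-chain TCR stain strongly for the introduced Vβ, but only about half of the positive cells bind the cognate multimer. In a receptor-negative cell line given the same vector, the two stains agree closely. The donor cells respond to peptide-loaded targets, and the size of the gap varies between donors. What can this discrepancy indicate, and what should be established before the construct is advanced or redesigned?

The leading concern is mispairing: an endogenous α chain pairs with the construct's Cβ and displaces its tethered Vα, preserving the Vβ epitope but losing specificity. However, CD8 dependence, endogenous Vβ or low receptor density can give the same pattern, and peptide responses only show that some receptors work.

I would establish the following, in order:

1. Check who the multimer-negative cells are. Gate CD4 and CD8 separately, using a transduction marker and mock controls. A gap confined to CD4 cells suggests coreceptor dependence, while endogenous use of that Vβ usually explains only a few percent.
2. Exclude a sensitivity problem. Stain with multimer first, after 50 nM dasatinib for 30 minutes, and test separately for anti-Vβ blocking. If only Vβ-dim cells are negative, suspect competition for CD3.
3. Test pairing directly. Knock out endogenous TRAC with guides that spare the construct, and add individual α chains to the receptor-negative line. Restored binding at matched Vβ intensity after knockout, and reduced binding with added α, support mispairing. For a three-domain construct, include its Cα and a full-length β from another Vβ family, since an uncontested α overstates mispairing. To confirm Vα replacement in that format, use a CDR3α mutant that still reaches the surface but cannot bind multimer, and see whether the intact parental α restores binding in donor cells.
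4. Assess function and safety in at least three donors, using peptide titrations, naturally expressing targets, and antigen-negative and allogeneic cells.

If coreceptor dependence or staining explains the gap and specificity is clean, advance it. If mispairing is confirmed under competition, consider a stabilising Vα-linker disulfide or TRAC/TRBC knockout, since hybrid receptors could be autoreactive.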